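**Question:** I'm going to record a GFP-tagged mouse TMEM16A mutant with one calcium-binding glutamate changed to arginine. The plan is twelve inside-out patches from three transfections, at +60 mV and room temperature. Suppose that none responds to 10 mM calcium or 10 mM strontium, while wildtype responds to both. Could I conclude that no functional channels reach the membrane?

**Best answer:** Ask whether one fault could produce both negatives. When two checks have the same blind spot, the second adds confidence without adding much evidence. Mouse geneticists meet this when blots and sequencing both indicate clean gene replacement, yet both overlook a retained normal copy because the other chromosome supplies normal sequence anyway.

Both your ions prefer oxygen ligands, and you have removed a carboxylate, which is probably why such mutations impair both responses. Working channels could sit silently in all twelve patches and be reported as missing.

You need the activator least affected by the mutation, and wildtype potency won't identify it. Cadmium is roughly a thousand times weaker than calcium on wildtype, but opens mutants that ignore both your ions. No added cysteine is needed.

Finish each recording with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without EGTA. Continued silence is inconclusive. A reversible current, absent from untransfected patches, would show that the channels reach the membrane and can open, but have impaired calcium activation.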